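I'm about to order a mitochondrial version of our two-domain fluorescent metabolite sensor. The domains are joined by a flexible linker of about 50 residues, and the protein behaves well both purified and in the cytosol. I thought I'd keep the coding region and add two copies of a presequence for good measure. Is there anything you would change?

Shorten the linker before relying on a doubled presequence. A long flexible linker can work perfectly in the cytosol yet prevent accumulation in mitochondria. Make your main construct with about 30 linker residues and one ordinary presequence, and order the original length with that same presequence. Image both against a mitochondrial marker, then keep a version that localizes and still responds to its metabolite, since overshortening could hinder domain contact. Thirty is only a starting point, supported qualitatively by one sensor, NTRC–roGFP2, so your own comparison should settle it.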